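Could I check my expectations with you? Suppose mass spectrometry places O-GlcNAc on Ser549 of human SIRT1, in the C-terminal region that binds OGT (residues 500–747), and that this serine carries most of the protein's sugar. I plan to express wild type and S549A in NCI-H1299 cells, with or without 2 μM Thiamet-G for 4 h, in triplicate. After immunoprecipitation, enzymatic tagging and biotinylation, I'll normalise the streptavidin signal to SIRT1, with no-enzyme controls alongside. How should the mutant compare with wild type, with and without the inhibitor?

Alanine has no hydroxyl to accept GlcNAc, so S549A removes whatever share of the sugar Ser549 carries, which on your premise is most of it. Enzymatic tagging will still detect any minor sites, and normalising to SIRT1 takes care of differences in expression and recovery.

Since the residue lies within the OGT-binding region, I wonder whether the mutant could also lose signal because the enzyme docks less well. That would require one hydroxyl to be crucial to an interaction mapped to about 250 residues of a largely flexible tail, which seems unlikely. Even then, poorer docking could only reduce the minority of sugar on other sites, because the main site is already gone. It wouldn't change the expected comparison.

Thiamet-G inhibits O-GlcNAcase, so sugar accumulates wherever it is normally being added and removed. Four hours at 2 μM should be enough to raise the wild-type signal, although the size of the rise depends on turnover and starting occupancy. In the mutant, only the remaining sites can gain sugar. They might show a similar fold increase, but from a much lower baseline.

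So expect S549A to give well under half the wild-type signal without inhibitor, probably leaving a faint band above the nearly blank no-enzyme control. With Thiamet-G, wild type should give the strongest signal of the four, while the mutant should gain only a little in absolute terms and remain well below treated wild type.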